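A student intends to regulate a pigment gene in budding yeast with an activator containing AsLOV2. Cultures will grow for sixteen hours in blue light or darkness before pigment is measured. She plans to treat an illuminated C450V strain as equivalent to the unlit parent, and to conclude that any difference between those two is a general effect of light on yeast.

**Does her plan support that conclusion?** Not yet. In a Gal4-VP64 insertion switch in HEK293T-derived cells, C450V responds strongly to overnight light, although Q513L does not.

**Will yeast behave likewise?** That is a risk she must check, especially as findings vary among labs.

**What should she do?** She should grow Q513L, C450V and parent strains in darkness and under her full exposure, confirming mutant expression if the switch is off in darkness. She should accept only a mutant that matches the unlit parent's output in both conditions.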